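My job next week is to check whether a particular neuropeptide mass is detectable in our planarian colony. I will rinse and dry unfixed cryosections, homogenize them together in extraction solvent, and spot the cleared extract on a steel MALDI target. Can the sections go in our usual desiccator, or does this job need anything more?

Spectra like these come from extract crystallized with matrix, so each one represents the whole homogenate. Drying would need thought if I were imaging the tissue itself. Rinsed, unfixed planarian sections crack in a desiccator or under nitrogen, and supercritical CO₂ drying visibly lessens that, though by an unmeasured amount. My sections, however, will be ground up before the laser reaches anything, and their shape never enters the answer. I will use the desiccator, transfer all the dried tissue into the solvent and spot the extract as usual.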